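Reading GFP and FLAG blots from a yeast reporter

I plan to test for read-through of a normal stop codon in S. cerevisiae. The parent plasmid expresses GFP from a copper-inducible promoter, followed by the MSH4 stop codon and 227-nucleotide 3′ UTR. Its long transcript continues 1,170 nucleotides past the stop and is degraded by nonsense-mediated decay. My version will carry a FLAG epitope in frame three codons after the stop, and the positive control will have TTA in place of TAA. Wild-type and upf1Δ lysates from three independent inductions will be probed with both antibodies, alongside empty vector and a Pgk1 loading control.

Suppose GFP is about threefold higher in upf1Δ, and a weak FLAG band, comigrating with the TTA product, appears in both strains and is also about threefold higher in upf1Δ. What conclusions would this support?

A FLAG band matching the TTA product, and absent from empty vector, is the expected result of ribosomes passing the stop in frame. The comparison between strains needs a denominator, because losing Upf1 also increases the available message. Pgk1 corrects only for loading, whereas GFP reports total translation of the reporter. Dividing a threefold FLAG increase by a threefold GFP increase gives about one. Antibody sensitivities cancel in this comparison, provided both signals are within their linear ranges.

The insertion could alter NMD targeting, but it adds only about 24 nucleotides to a 1,170-nucleotide tail and preserves the bases immediately after the stop. Both strains carry the same insertion, and the threefold GFP response indicates that Upf1 sensitivity remains. A material distortion is unlikely.

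The TTA control differs in more than its codon, since moving termination downstream can change both mRNA and protein stability. It is therefore a good size marker and a means of calibrating FLAG against GFP on the same protein, but its raw intensity should not be treated as 100% read-through. This does not affect the strain comparison.

The results support low-level read-through of the MSH4 stop in this reporter, with or without Upf1. The stronger FLAG band in upf1Δ is accounted for by greater reporter expression, consistent with stabilisation of the long transcript. There is no detectable increase in read-through efficiency, averaged over the reporter's transcripts, and no evidence that read-through causes their decay.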